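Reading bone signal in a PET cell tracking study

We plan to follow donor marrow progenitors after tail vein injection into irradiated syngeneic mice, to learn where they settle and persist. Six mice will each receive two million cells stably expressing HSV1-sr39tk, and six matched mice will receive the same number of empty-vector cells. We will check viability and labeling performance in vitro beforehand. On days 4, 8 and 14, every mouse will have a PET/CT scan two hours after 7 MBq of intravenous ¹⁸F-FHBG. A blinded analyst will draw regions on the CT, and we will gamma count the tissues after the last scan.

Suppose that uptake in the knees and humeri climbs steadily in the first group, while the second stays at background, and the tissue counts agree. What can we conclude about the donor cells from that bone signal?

Bone uptake with a fluorine-18 tracer naturally raises the worry of free fluoride, which binds mineral and favours places like the knees and the ends of the humeri. Gamma counting would not settle that, because it counts the isotope whatever its chemical form. Your empty-vector mice largely do settle it. They receive the same tracer, irradiation and cell dose, so defluorination, leaky marrow vessels and uptake by regenerating host tissue should appear in them too. If they stay at background, those explanations are very unlikely. Blinded regions drawn on CT and agreeing tissue counts also argue against drawing bias or spillover.

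FHBG is retained when active viral kinase phosphorylates it inside a cell. Enzyme from dead donor cells should be degraded, so debris engulfed by host macrophages would hardly give a signal that climbs for two weeks. Leftover activity from the previous scan is ruled out by a half-life of under two hours. You can be confident that living, reporter-expressing cells of donor origin are in those bones.

The slippery step is calling those cells the progenitors you injected. A stably integrated reporter passes to daughter cells, and in irradiated marrow progenitors are driven to divide and differentiate. By day 14, much of the signal could come from maturing myeloid or erythroid descendants. A short-lived wave of such cells could produce a rising curve even while the original progenitor pool was being exhausted, and neither PET nor gamma counting would tell the difference.

Expansion is the most likely reason for the climb, but uptake also depends on kinase expression per cell and tracer delivery, both of which may change as cells mature and marrow recovers. Your in vitro check cannot fix that relationship in the animal, so a doubling of signal need not mean twice as many cells. Cells may also have arrived from another site, such as the spleen, between scans.

I would conclude that donor cells or their descendants engrafted in the marrow of the knees and humeri, remained viable there through day 14, and very probably expanded. That is a sound result for this design. Describe it as early engraftment by donor-derived cells, since the signal alone does not establish that they remain progenitors or will persist long term.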